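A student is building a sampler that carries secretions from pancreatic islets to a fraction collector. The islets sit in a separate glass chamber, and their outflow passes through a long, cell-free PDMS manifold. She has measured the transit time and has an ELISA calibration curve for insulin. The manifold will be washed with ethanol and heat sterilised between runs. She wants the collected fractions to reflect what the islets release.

**1. Would flushing the manifold with a protein-repellent MPC polymer in ethanol protect her samples?**

She should expect little benefit. PDMS treated that way can bind protein much as bare PDMS does, making secretion look too low. Ethanol hardly swells the material, so the deposit is probably poorly attached.

**2. How should she apply the polymer?**

She should use Lipidure-CM5206 at 0.5 wt% in one volume of ethanol to nine of chloroform, or about 71 mg per 10 mL. Swelling probably embeds the chains, and the blocking persists through ethanol washing and heat sterilisation. After checking a short exposure on a spare, she fills and empties the bonded manifold in a fume hood using glass and PTFE. She dries it until its size recovers and its weight is steady, then sterilises it and rinses with buffer.

**3. How will she know that it works for insulin?**

She must pass a working-strength insulin standard through and divide the outlet concentration by the inlet concentration, repeating this after cleaning. The sparse evidence concerns albumin and guarantees no particular insulin recovery.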